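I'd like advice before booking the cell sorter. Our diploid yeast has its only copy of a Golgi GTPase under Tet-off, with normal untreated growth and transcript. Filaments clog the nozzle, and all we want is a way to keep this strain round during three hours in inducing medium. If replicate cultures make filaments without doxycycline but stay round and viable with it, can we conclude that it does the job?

Both sides of your comparison share a genetic alteration, and a starting point already displaced toward the outcome shrinks the apparent effect. Freshly crushed rock does this in weathering work, where its high extraction yield, probably due to the crushing, hides products that form later.

Your untreated cells may indeed filament less than wild type, since promoter replacement can weaken gene function despite normal growth and transcript. Anyone measuring the gene's full role would need the parent and a native-promoter add-back.

For that to mislead you, though, your conclusion would have to concern normal cells. You are asking what doxycycline does to the very strain you will sort, and its untreated state is exactly the right reference. So yes, run the paired cultures, and if the treated ones stay round and viable, sort at that dose.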